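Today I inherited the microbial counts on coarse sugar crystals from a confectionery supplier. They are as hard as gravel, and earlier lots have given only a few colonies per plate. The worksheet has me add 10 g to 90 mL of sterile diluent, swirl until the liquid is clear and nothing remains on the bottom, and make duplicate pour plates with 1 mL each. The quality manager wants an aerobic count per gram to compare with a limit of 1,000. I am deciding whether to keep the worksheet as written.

The crystals dissolve completely before I take an aliquot, and that settles the preparation. Any cell that was enclosed in sugar is now in the liquid.

A hard material with sparse growth did make me think of kidney stones. Those are insoluble in culture buffer, so a quick grind probably leaves some organisms inside coarse pieces. When counts are close to the plating limit, that loss can turn a positive into a negative, and a short bead-beating cycle is the better choice. Here no pieces remain. Beating would have nothing to release, so I will keep the worksheet.

1. I will weigh 10 g aseptically into 90 mL of sterile diluent, which gives the conventional tenfold dilution.
2. I will swirl at room temperature until the last crystal is gone, then mix again just before pipetting so that the cells are evenly spread.
3. I will promptly put 1 mL into each of two dishes and add plate count agar cooled to about 45°C. Hotter agar could kill cells.
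4. I will pour a third plate with diluent alone as a blank.
5. I will incubate at the worksheet's time and temperature, so that the results remain comparable with earlier lots.
6. If the blank is clear, I will average the two counts and multiply by 10 to obtain colony-forming units per gram, since each plate received about 0.1 g of sugar.

A handful of colonies makes an imprecise count, and I will label it as an estimate. Empty plates will be reported as fewer than 10 per gram. Neither affects the decision, because a lot at the manager's limit would give about 100 colonies per plate, which is easy to count.

The result covers only organisms that grow aerobically on this medium, as the specification intends. I can run the first lot this afternoon.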